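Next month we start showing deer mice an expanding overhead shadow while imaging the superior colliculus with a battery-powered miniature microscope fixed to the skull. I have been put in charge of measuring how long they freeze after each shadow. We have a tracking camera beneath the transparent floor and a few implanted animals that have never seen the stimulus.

If an animal leans the microscope against the wall, I cannot tell where freezing ends and resting begins, even frame by frame. Evidence for this propping is slim and comes from laboratory mice, so my first task is a pilot. I will add a side camera and record full-length, shadow-free sessions in habituated animals, with and without microscopes. Should the microscope cause leaning or unusual stillness, I will lighten or counterbalance it and film again. Failing that, an unequipped group will supply freezing durations, and I will align imaging to shadow onset.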